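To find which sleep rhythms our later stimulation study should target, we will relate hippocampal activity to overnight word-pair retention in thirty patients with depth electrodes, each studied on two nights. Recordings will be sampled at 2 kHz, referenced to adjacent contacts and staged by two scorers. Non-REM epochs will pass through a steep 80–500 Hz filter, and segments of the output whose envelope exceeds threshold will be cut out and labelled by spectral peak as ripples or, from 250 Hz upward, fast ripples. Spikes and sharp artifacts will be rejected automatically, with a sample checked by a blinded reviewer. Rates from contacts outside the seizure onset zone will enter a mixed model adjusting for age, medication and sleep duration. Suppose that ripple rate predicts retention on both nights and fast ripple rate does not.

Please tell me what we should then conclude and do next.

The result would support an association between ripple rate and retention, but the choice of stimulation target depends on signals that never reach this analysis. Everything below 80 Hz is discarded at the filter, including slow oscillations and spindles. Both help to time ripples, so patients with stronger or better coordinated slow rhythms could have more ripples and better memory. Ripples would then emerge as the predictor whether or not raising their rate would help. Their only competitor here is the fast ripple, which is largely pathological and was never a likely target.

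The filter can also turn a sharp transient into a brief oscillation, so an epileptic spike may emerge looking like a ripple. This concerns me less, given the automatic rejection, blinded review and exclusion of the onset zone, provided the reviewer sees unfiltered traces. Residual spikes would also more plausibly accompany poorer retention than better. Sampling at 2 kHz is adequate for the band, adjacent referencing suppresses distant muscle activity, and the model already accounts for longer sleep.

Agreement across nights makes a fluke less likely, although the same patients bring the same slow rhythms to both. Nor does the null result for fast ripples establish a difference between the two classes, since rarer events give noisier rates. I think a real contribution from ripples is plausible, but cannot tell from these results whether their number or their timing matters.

All of this assumes that the events are ripples. Could the labelling ever have told you that one was something slower? It could not, because the peak is measured after lower frequencies have been removed. Yet an oscillation lasting only a few cycles spreads over tens of hertz, so the upper flank of a large 65 Hz burst could cross your threshold. A steep filter passes that flank, and a reviewer looking for spikes has no reason to reject the event. An unknown share of your ripples may therefore be gamma, which would call for different stimulation.

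You should conclude that the detected events predict retention, with their identity still unsettled. Go back to the broadband trace at every detection, deal with line noise, and locate the peak above the sloping background with a search extending well below 80 Hz. Check borderline cases against raw cycle spacing. Then refit with gamma, ripples and fast ripples counted separately, and examine slow-rhythm coupling for whichever class carries the association before targeting it.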